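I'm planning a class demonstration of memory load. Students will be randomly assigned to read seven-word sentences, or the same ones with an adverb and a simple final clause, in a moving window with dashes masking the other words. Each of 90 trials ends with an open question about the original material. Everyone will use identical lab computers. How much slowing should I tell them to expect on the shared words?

Keyboard timing needn't trouble you, since the machines are identical.

Your prediction, though, treats effort per step as something that rises with the workload. People who govern their own speed have another option, which is to spend less on each step and accept more errors. Your long-sentence students can see their workload in the dashes, which may prompt just that, although the explanation remains untested. A class taught to equate time with load would conclude that the longer sentences were easier.

Tell them to expect speeding. Shared words tend to be read around a quarter faster in the longer sentences, including words ahead of the additions, while recall gets worse. The size may differ in your class. Present it as a demonstration of sentence length, compare log times on shared words, and plot recall alongside. Then repeat the comparison without the formerly final word and the word directly after the adverb. The speeding should survive both exclusions.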